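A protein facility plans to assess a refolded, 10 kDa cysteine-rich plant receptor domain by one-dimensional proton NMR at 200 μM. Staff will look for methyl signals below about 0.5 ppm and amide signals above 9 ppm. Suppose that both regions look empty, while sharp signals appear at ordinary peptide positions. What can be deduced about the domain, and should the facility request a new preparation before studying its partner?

The usual first move is to call the domain unfolded and remake it. That assumes every residue is visible.

A rigid sphere has tumbling time τ = ηV/(kT), where η is viscosity, V is hydrated volume, k is Boltzmann's constant and T is temperature. Protein linewidth grows roughly with τ, and height varies as area divided by width. A compact twenty-molecule cluster therefore gives core lines roughly twenty times broader and lower. Flexible segments move independently and stay sharp. An aggregated fold can thus resemble a disordered chain.

This is a likely, though unproven, explanation for TGM-D1, whose mostly random-coil HSQC gains many dispersed peaks at 20 μM in 10 mM CHAPS. Detergent might instead stabilize its fold.

For the plant domain, start by diluting to 20 μM and stepping CHAPS to 10 mM. Because CHAPS signals crowd the methyl region, check for recovery by HSQC on ¹⁵N-labeled material. Test binding without detergent, following the labeled partner's intensities and shifts with 1.2 equivalents of unlabeled domain and a nonbinding control. Rework the preparation if its peaks remain clustered.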